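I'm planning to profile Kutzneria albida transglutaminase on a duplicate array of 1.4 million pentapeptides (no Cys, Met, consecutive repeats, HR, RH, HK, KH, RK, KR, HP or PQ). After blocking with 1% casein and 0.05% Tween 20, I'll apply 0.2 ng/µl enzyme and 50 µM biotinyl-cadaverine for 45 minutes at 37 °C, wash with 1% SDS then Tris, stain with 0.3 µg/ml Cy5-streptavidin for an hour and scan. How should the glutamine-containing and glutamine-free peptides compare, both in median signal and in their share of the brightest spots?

Glutamine-containing peptides should have only a slightly higher median, but should account for nearly all the brightest spots, despite making up roughly a quarter of the library.

The enzyme attaches biotinyl-cadaverine to glutamine side chains and is selective about the neighboring residues. Most glutamine peptides will therefore stay near background with the glutamine-free ones, while a minority of good substrates forms a long, bright tail.

Direct streptavidin binding could light up spots without any reaction, but excluding HP and PQ removes the classic HPQ-type binders. With blocking and dilute streptavidin, the remaining weak binders should give only occasional outliers, since they retain the stain far less well than covalently attached biotin does.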